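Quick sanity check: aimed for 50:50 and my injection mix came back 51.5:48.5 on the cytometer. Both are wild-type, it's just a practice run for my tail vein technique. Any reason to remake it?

No, go ahead and inject. A 51.5:48.5 split is well within normal counting and pipetting error, and would be fine for a real experiment too. Note it as your input ratio, and resuspend just before loading each syringe.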